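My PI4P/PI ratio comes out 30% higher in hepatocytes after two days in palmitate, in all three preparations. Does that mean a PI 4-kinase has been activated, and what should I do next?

Not necessarily. The ratio could also rise through less PI, slower PI4P removal by Sac1 and OSBP-dependent transport, or reduced conversion to PIP2. Palmitate also remodels acyl chains, which can skew a ratio based on a few species.

First, reanalyze PI, PIP and PIP2 separately against internal standards and protein, both by species and summed. A 23% fall in PI alone would explain your ratio, so if protein normalization is too noisy to resolve that, treat the PI4P change as undetermined. Confirm that your assay distinguishes PI4P from other PIP isomers, and that controls had matched BSA and similar viability.

If PI4P itself is up, locate it by immunostaining or a P4M probe. Then follow its decline over 30 minutes with 100 nM GSK-A1 for plasma membrane PI4KIIIα, or a selective PI4KIIIβ inhibitor for the Golgi. Slower fractional loss suggests impaired removal. Similar or faster loss suggests increased synthesis, which would justify a kinase assay.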